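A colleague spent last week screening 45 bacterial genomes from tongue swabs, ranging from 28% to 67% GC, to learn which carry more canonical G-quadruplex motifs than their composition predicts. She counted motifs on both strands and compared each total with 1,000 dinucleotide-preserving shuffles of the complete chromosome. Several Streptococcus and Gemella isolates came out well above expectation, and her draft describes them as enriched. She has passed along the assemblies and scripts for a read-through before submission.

Most of us would also begin by shuffling the complete chromosome, but that comparison cannot carry this conclusion. In low-GC bacteria, motifs often sit within G-rich stretches a kilobase or more long. Such stretches generate motifs far out of proportion to their length. Mixing them into the rest of the chromosome lowers the expected count, so ordinary totals look remarkable.

The essential revision is to keep composition where it lies. She should divide each chromosome into consecutive 1-kb windows, shuffle inside each with dinucleotides preserved, and reassemble them in their original order. She should be prepared to lose most of her enrichment calls, possibly including the largest.

About 1,000 replicates per genome will do, each scanned on both strands exactly as the original was. The p-value is (1 + replicates matching or exceeding the real count)/(1 + all replicates), and the effect size is log2((observed + 0.5)/(null mean + 0.5)). Her table should show these with the raw counts, keeping the existing results as a baseline and taking its verdicts from the windowed test.

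Three checks should follow. First, she should rerun with 200-bp windows, since 1 kb is a working scale with no proof that it is best. A loss at 200 bp alone is ambiguous, because a motif's own guanines weigh heavily in so short a window. Second, she should mask the motifs and profile runs of at least three guanines in 200-bp bins to 1 kb away, dividing their density by the genome average. Values that stay above one reveal the patches her shuffle erased. Third, she should see whether any excess remains when repeated motif sequences are counted only once.

Isolates that drop out should be described as having no detectable excess beyond local composition, which leaves function open. For those that remain, a claim of selection would need comparisons of orthologous regions, and a claim of folding would need experiments.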